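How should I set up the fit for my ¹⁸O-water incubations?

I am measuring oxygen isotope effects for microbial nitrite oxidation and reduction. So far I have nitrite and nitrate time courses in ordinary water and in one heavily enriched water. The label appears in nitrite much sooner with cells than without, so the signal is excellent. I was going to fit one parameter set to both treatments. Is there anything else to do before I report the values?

Best answer: Yes. Your cells are rapidly swapping oxygen between nitrite and water. If your model misses some of that, the estimates can slide with enrichment despite excellent fits, and fitting both extremes together blends in the bias.

Rerun with about four waters, say unlabelled, +25, +55 and +110‰, in triplicate, splitting each batch among them. Fit bottles individually and plot everything against water δ¹⁸O, even the well-constrained nitrate term, E = ⅔εoxidation + ⅓εwater. Share parameters only if you see no trend. Persistent drift belongs in your paper as model uncertainty.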